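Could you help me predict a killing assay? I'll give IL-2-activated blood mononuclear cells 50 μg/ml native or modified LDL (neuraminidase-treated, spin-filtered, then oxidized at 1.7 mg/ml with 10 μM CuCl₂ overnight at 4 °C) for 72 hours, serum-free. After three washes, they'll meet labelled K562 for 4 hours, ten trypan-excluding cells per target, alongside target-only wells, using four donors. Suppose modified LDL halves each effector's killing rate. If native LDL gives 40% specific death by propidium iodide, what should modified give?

Let's imagine we get a convincing drop in killing, with clean target-only wells, and it turns out to be misleading. Those wells never see the effectors, so they couldn't tell us if modified LDL had simply killed them during 72 serum-free hours. Oxidized LDL can be cytotoxic, but copper oxidation at 4 °C should be mild, and we set the ratio using trypan-excluding cells after washing. Cells already dead therefore don't count.

To mimic a halving, we'd need about half the killers to be dying yet still excluding dye, or NK cells to be lost selectively from the mixture. Neither seems likely with this mild preparation, though viable recovery and a CD56/CD3 stain would reveal substantial losses. Three washes also leave too little LDL to affect the targets directly.

Now we convert rate into death. With effectors in excess, we can treat killing as roughly first order, so survival falls exponentially. Native LDL leaves 0.60 of the targets alive, and halving the rate leaves the square root of that, about 0.775.

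We should therefore expect about 23% specific death with modified LDL, slightly more than half of 40%. Individual donors will scatter around that, so we compare each with their own native LDL value.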